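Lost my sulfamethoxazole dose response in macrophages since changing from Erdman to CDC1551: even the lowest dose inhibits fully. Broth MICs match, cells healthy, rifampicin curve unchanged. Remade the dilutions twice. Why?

This is probably real CDC1551 biology. Its B12-dependent methionine synthase, MetH, is truncated, and B12 from the macrophages or their medium represses the alternative, MetE. That traps folate as methylfolate and sensitizes it to sulfonamides. Standard broth lacks B12, so the MICs match.

Check by running both strains in broth with and without B12 at about 10 µg/mL, including drug-free controls. Only CDC1551 should shift markedly. If it doesn't, compare untreated intracellular CFU at day zero and harvest, since poor growth can make a static drug look fully effective.

To recover the curve, extend the range 100-fold to 1,000-fold lower in threefold steps, with Erdman alongside. For representative antifolate potency, return to Erdman or use CDC1551 complemented with intact metH.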